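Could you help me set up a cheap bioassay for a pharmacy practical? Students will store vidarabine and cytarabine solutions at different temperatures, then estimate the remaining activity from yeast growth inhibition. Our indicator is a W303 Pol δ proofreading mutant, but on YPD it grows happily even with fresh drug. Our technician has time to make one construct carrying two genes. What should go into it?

Put in human ADK (adenosine kinase) for vidarabine and human DCK (deoxycytidine kinase) for cytarabine. Also replace YPD with defined medium that omits thiamine, adenine, uracil and leucine, repairing any corresponding auxotrophies. There the drugs get in unaided, and the main obstacle is attaching their first phosphate. Giving one slot to a transporter would leave DCK to activate vidarabine, which it does rather poorly. Using this strain to measure potency is an untested extension, so check for a graded response to fresh standards, beginning near 10–20 μM, before students read stored samples against them.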